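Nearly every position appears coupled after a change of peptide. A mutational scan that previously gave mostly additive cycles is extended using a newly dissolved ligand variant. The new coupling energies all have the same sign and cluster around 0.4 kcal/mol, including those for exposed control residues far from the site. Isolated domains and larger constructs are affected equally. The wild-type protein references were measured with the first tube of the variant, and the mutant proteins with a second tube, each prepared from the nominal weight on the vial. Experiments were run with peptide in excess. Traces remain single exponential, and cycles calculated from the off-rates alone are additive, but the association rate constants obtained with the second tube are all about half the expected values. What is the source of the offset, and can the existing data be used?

The second tube almost certainly contains about half the assumed peptide concentration. With peptide in excess, that halves the apparent on-rate and leaves the off-rate unchanged. Because the references used the first tube, every cycle gains RT ln 2, or 0.4 kcal/mol. The data are recoverable:

1. Measure both stocks by absorbance if there is a chromophore, or by amino acid analysis.
2. Rescale the concentrations and refit the on-rates. The off-rates stand as measured.
3. Run wild-type protein with the second tube. Its apparent on-rate should also halve, and using this reference cancels the error even if the first tube is gone.

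The exposed controls should then return to zero. Quantify each future stock, since vial weights are approximate and include water and counterions.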